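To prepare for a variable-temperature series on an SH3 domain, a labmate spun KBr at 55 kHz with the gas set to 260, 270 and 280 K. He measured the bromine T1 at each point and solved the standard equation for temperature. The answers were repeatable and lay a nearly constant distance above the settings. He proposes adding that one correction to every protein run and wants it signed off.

I would hold off, because the true offset needn't be constant. A T1 span matching the settings can be 50% too large, and KBr's shift may read about 10 K differently. This isn't universal across labs, so he should check under his running conditions.

He should pair each T1 with a drift-corrected shift temperature (−0.025 ppm/K, anchored at known temperature while spinning slowly). Sealed neat methanol then decides, through T = 409.0 − 36.54Δ − 21.85Δ², with Δ its line separation in ppm (180–330 K). Its scale stands if another span matches within 1–2 K. Without agreement, he reports all three.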